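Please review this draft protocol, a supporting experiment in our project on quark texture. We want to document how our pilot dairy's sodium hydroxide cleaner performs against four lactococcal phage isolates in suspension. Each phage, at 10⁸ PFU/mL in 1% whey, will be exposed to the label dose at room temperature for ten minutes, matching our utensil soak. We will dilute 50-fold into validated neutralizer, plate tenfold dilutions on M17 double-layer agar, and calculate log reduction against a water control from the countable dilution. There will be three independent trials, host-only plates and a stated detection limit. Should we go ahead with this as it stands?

We want a loss of plaques to mean that the cleaner inactivated phage within ten minutes, so let's start with what else could empty the plates. Alkali might keep acting after sampling, or carry over and damage the lawn. A 50-fold dilution into validated neutralizer deals with both. An isolate might also plaque poorly on M17, particularly if it needs added calcium, but we would see that immediately in the water control, given our known input. It could not quietly pass as killing. Host-only plates cover poor lawns and stray phage in the cultures.

Next we check the measuring range. Starting at 10⁸ PFU/mL, neutralization leaves 2 × 10⁶ PFU/mL if nothing is inactivated. Assuming we plate 0.1 mL of that, one plaque corresponds to 500 PFU/mL in the exposure tube, giving us a little over five logs. That is adequate for a supporting experiment. Caustic may well leave no plaques at all, in which case our stated detection limit turns the result into a useful lower bound.

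Could we get an accurate number that misrepresents the cleaner? Organic material can consume alkali and protect phage, but we have included a defined whey load, and the dose, temperature and time match our soak. Phage embedded in dried curd on a utensil could survive considerably better. That would matter for a claim about surface decontamination, whereas our stated question is performance in suspension. Isolates may also differ in alkali tolerance, which testing all four separately will reveal, and three independent trials will show whether the reductions are repeatable.

None of these leaves an appreciable risk of a misleading answer to the question we are asking. We should go ahead with the protocol as it stands.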